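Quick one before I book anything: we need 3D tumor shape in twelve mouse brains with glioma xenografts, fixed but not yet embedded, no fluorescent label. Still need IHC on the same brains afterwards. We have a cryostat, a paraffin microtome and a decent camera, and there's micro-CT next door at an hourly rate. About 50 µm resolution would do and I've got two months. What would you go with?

I'd use block-face photography on the cryostat, collecting sections for IHC as you go. It gives you an aligned stack at your resolution without scanning fees, and twelve brains should fit comfortably into two months.

- Sink the brains in 15% and then 30% sucrose, embed in OCT and freeze. Tinting the OCT helps separate brain from background.
- Cut at 25 µm at around minus 20°C and photograph every second cut, always at the same handwheel position.
- Fix the camera rigidly, lock focus and exposure, and aim for 10 to 20 µm pixels with a scale in view. Crossed polarizers reduce glare.
- Keep every section in order, and stain one every 200 µm with H&E or a human-specific marker if the line is human.
- Register those to the photographs and segment in 3D Slicer.

The main risk is that unlabeled tumor blends into brain, so run one specimen all the way through first. If the margins are infiltrative, outline them from more closely spaced stained sections.

Micro-CT is better if you need the shape before cutting, but it requires days of iodine staining, which shrinks tissue and can affect antigens, so test your antibodies on a spare brain first. Choose paraffin if your antibodies need it, accepting more shrinkage. Wax shows buried tissue, so in that case photograph its polarized reflection at Brewster's angle (about 57° from normal), with the light a few degrees off for contrast, and check that the tumor is visible. I wouldn't book the scanner yet.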